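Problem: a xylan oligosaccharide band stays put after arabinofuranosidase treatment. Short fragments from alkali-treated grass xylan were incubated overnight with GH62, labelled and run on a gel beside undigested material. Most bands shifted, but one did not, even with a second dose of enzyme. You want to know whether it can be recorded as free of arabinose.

Do not record that yet. A single arabinose can resist GH62 when the next xylose carries arabinose or glucuronic acid, despite ample enzyme and time. Digest a fresh aliquot with GH51, which can remove these crowded residues. A shift with GH51 alone suggests arabinose with a substituted neighbour. If neither enzyme works, arabinose may be absent or capped by another sugar. Confirm positions by tandem mass spectrometry or NMR. Results differ between laboratories, so check both of your enzymes on known isolated and adjacent substitutions.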